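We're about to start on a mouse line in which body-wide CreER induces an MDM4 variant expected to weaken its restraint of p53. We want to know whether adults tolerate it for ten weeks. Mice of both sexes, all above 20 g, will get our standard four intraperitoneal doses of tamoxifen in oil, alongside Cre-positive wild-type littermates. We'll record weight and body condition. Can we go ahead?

One thing gives me pause: your mice may become more responsive to stress during the very days that you subject them to some. A routine manipulation can injure a sensitized animal while every control stays healthy, and the result then passes for a pure effect of genotype.

If your variant leaves p53 primed, abdominal injections might make it seem much less tolerable than it is. This can happen with E3-dead MDM2, where intraperitoneal dosing severely injures the gut of mutants alone, probably through stress from the oil. Those mice can tolerate the same doses subcutaneously, with comparable recombination. The evidence is limited to that one allele, so for yours it is only a suspicion.

Test it before the main experiment. With both routes approved, give a few mutants and littermates 3 mg on day 1 and 2 mg on days 2–4, either subcutaneously or intraperitoneally. Weigh daily with clear humane endpoints, inspect the gut at days 5 and 10, and measure recombination in each group. If route matters, only the intraperitoneally dosed mutants should sicken despite similar switching, and you should then run the ten-week study with subcutaneous dosing.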